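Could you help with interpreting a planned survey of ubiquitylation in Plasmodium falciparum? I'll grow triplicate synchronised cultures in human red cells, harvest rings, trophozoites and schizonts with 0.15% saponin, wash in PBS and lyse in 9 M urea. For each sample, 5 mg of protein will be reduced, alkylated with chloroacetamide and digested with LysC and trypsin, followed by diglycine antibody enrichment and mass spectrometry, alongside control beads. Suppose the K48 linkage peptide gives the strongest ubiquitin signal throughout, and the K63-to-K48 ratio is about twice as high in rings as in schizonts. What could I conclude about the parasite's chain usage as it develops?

The comparison depends on whose ubiquitin is in each pellet. Red cells contain their own ubiquitin and conjugates, and human and P. falciparum ubiquitin differ at only residue 16. The tryptic peptides reporting K48 and K63 linkages are therefore identical in the two species. Neither the antibody nor the mass spectrometer can assign them to the parasite, and control beads only reveal nonspecific binding.

Saponin and washing remove most host cytosol, but red cell membranes and cytoskeleton, which carry ubiquitylated proteins, partly pellet with the parasites. That includes material from the uninfected majority of cells. This background won't cancel between stages, because a ring contains several-fold less protein than a schizont. Collecting 5 mg of ring material takes many more red cells and brings a larger host share with it.

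The amount needed to mislead you is plausible. As a rough illustration, suppose the parasite's K63-to-K48 ratio stays at 0.10 and the host residue's is 0.40. If the host supplies half the K48 signal in rings and a tenth in schizonts, you would measure 0.25 and 0.13, a twofold difference without any parasite change. The actual host ratio is unknown, so contamination could also be masking a change. Separately, the linkage peptides differ in enrichment and ionisation efficiency. That largely cancels across stages, but the strongest signal need not mean the most abundant linkage.

You could conclude that K48 gives the strongest signal and that the linkage balance differs between these mixed host and parasite preparations, but not yet that the parasite changes its chain usage. I would process matched uninfected red cells identically, scale their contribution using spectrin or band 3, and add heavy linkage peptide standards. Measure the species-specific ubiquitin peptide spanning residues 12–27 before enrichment too, since it estimates the host share of total ubiquitin. A developmental shift becomes credible if the difference exceeds that background and persists in parasites better cleared of host membranes.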